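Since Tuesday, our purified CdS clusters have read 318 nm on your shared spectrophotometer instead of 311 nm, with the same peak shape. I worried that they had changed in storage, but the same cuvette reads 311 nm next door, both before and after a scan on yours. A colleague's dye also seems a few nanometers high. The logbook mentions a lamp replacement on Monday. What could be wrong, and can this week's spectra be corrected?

The spectrophotometer's wavelength scale is almost certainly off, most likely because it was disturbed or not recalibrated during Monday's lamp change. Your clusters are fine, as the readings next door show. This week's spectra can probably be corrected, provided the error is stable.

Before anyone adjusts anything, scan a holmium oxide standard with a bandwidth of 1 nm or less and a slow scan speed, because recalibrating destroys the evidence you need for the correction. The solution standard has bands near 241.1, 287.2, 361.3, 536.6 and 640.5 nm, while glass differs slightly, so use its certificate. Without holmium, use the deuterium lines at 486.0 and 656.1 nm in energy mode, plus a sample with sharp UV peaks measured on both instruments.

Then work through these in order:

1. The calibration may have been skipped or may have failed, which typically gives a similar offset throughout. Restart with the compartment empty, allow 30 minutes to warm up, and run the wavelength calibration.
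2. The new lamp may be badly seated, which can upset the automatic calibration. Low lamp energy or extra noise points this way. Have it reseated and aligned once cool, then recalibrate.
3. The grating drive or optics may have been knocked. If the error survives those steps or varies between scans, call for service and work next door.

If the holmium scan shows a constant offset, subtract it from the wavelength axis, which should mean about 7 nm. If it varies smoothly, fit true against indicated wavelength and apply that instead. Do this before converting to energy or particle size, and check that spectra from both Tuesday and today come back to 311 nm. Keep the raw files, and remeasure any fixed-wavelength absorbances, since those were taken at the wrong wavelength.

Please also note the fault in the logbook and leave a sign on the instrument, as everyone who has used it since Monday may be affected.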